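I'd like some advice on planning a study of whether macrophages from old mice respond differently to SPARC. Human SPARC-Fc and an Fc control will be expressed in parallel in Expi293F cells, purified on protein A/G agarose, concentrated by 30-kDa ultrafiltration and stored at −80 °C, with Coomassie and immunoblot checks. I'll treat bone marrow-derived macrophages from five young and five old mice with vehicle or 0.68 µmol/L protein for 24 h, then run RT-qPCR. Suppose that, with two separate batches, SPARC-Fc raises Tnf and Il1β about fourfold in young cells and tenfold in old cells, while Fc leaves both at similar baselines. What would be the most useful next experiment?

The first consideration is whether something accompanying the protein could explain the response. Endotoxin induces both genes, escapes Coomassie and immunoblot checks, and can be retained by a 30-kDa membrane. At roughly 40 µg/ml of fusion protein, a few to a few tens of endotoxin units per milligram could matter. However, the host is mammalian, and Fc passed through the same medium, resin and concentrators without activating either age group. Contamination would have to favour SPARC-Fc in two separate batches. That could happen if SPARC carried endotoxin with it or needed much more concentration, but it is the less likely explanation. A routine endotoxin assay on the existing aliquots is a sufficient check.

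The inactive Fc control likewise argues against Fc receptor engagement alone. Similar baselines also mean that the tenfold versus fourfold difference is not produced by a lower starting value in old cells. The reasonable reading is that SPARC elicits a stronger inflammatory transcriptional response in macrophages derived from old mice.

What remains unknown is the nature of that difference. One concentration at 24 hours cannot distinguish greater sensitivity, a higher maximum and slower resolution. Nor does it show whether old cells overreact to inflammatory stimuli generally.

The most useful next experiment is therefore a SPARC-Fc dose response in both ages, at roughly 0.02–2 µmol/L with matched Fc, sampled at about 4 and 24 hours. It should measure secreted TNF alongside the transcripts and include a submaximal dose of an unrelated stimulus, such as the TLR2 agonist Pam3CSK4. A leftward shift would indicate greater sensitivity, a higher plateau greater capacity, and a difference only at 24 hours slower resolution. A similar age gap with the comparator would point to general hyperresponsiveness, whereas a gap confined to SPARC would justify pursuing its receptor and signalling pathway.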